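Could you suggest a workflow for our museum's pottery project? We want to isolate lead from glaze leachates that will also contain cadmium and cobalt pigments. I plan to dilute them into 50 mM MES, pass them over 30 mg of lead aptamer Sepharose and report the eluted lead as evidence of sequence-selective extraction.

Drop the MES, which leaves those three metals unseparated and lets control DNA hold lead. Your conditioning, sample and wash medium should be just 5 mM MgCl₂, pH 6.0, at 4 °C. Wash with 5 mL in five portions. Warm to room temperature only for elution, using three seven-minute soaks in 250 µL of 1 mM EDTA. Any copper will join the lead. Put leachate, with and without added metals, through aptamer and poly-T beds. Report selective extraction once lead recovery reaches about 70–80%, with pigment metals and poly-T lead below about 15%.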